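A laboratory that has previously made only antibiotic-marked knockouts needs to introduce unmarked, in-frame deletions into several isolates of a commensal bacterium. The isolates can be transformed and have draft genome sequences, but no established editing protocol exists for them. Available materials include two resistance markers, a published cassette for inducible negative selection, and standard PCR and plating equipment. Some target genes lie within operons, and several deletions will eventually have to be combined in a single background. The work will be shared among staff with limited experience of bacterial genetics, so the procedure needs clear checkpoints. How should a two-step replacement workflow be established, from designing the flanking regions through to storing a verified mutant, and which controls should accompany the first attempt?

Insert a combined resistance and negative-selection cassette at the target, then replace it with a clean deletion fragment. Establish this on one dispensable gene in the most transformable isolate. Linear DNA suits naturally competent isolates; otherwise, use a suicide plasmid carrying the joined flanks and select for integration, then excision.

- Test the tools. Determine each isolate's antibiotic sensitivity and choose the cleaner marker, keeping the other for complementation. Confirm the cassette's exact sequence and request any variants, since one repressor residue can decide whether an inducible toxin kills in a new host.
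- Design flanks of about 1 kb from each isolate's own genome, avoiding repeats and contig ends. Retain roughly ten codons at each end of the gene, preserving the frame, overlapping genes and downstream ribosome binding sites.
- Build both constructs by overlap PCR or assembly, and sequence them. Place screening primers outside the flanks.
- Introduce the cassette, streak-purify three transformants and confirm both junctions. Freeze these intermediates.
- Plate dilutions with and without inducer. Aim for normal uninduced growth and at least 1,000-fold killing before proceeding, since escapers can otherwise outnumber recombinants. Repeat for each isolate and locus, because a cassette that works in a close relative may fail completely. If all clones kill poorly, compare variants side by side and try a second locus to separate host from site effects.
- Transform with 0.5 to 1 µg of deletion fragment, allow several generations without selection, and plate on inducer.
- Patch 50 colonies with and without antibiotic, and test the sensitive ones by PCR. Restreak, sequence across the flanks and confirm loss of the gene with internal primers.
- Store two independent mutants in 15 to 20% glycerol at −80 °C.

The first attempt needs no-DNA plates at both steps, a known transforming DNA, and viable counts. Plate the parent on inducer to exclude toxicity, and include parent, intermediate and water controls in the PCRs.

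Mostly resistant survivors despite good killing indicate escape, so try another intermediate and improve transformation. Failure to insert the cassette despite a good positive control may reflect essentiality or polarity on downstream genes, in which case try the plasmid route.

Combine deletions sequentially, rechecking earlier loci each round. Sequence the final genome, and complement any phenotype before attributing it to the deletion.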